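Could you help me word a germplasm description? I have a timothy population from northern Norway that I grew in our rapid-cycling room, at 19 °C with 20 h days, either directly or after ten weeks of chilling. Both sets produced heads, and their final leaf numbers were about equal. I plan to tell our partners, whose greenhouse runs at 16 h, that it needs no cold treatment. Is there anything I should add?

Hold that advice for now. Northern timothy can flower unchilled at 20 h yet require cold at 16 h, and matching leaf totals often conceal a strong response. Chill new plants at 4–6 °C in short days for 0, 2, 10, 12 and 15 weeks, then transfer them simultaneously to 19 °C and 16 h. Follow heading for about 100 days, counting failures and distinguishing generative tillers from merely elongated ones. If only chilled plants head, write "cold-requiring at 16 h". If chilling just speeds or increases heading, write "facultative at 16 h". Meanwhile, claim only "heads without cold at 20 h".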